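Anything put into a living cell to measure a process may also push that process around. My reading offers a stark example. Sensitive, slow calcium indicators, strongly expressed in the mouse dentate gyrus, make its normally quiet neurons more excitable, possibly by buffering calcium, and can bring on seizures weeks later. Since every imaged animal carries the indicator, even the supposed baseline comes from a treated brain.

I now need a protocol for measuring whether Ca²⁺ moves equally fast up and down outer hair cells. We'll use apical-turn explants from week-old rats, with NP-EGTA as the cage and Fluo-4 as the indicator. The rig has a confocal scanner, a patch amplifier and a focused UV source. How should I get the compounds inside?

I too want a native value from cells that must all contain something that binds the signal. My counterpart to the overexpressed indicator would be an endless supply of unphotolyzed cage from a whole-cell pipette, probably acting as a sink. The brain example can't tell me the direction of error. That is a fact about hair cells: patching at the base can slow baseward spread about threefold, leaving it half as fast as apexward spread. I could mistake that for cell polarity.

Known concentrations aren't worth that, so I'll load esters and flash unpatched cells. I'll dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM to 20 µM each in DMEM with 250 µM sulfinpyrazone, incubate for 40 minutes at 37°C, rinse three times in L-15, and image at once at room temperature. Esters still add some buffering, so I'll compare directions within each batch at matched response sizes.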